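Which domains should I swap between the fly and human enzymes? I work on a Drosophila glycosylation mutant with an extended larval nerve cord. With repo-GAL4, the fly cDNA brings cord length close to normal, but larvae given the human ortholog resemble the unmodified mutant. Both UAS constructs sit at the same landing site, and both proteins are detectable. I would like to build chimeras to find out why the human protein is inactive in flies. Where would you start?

Calling a construct inactive because it matches the unmodified mutant assumes that the driver contributes nothing, and your whole chimera series rests on that assumption. repo-GAL4 is a recessive lethal insertion in repo, which controls glial differentiation. One copy can add nearly half to the length of an already extended cord. Your human protein might be removing that much length while appearing to do nothing. Support for the enhancement is thin and may not extend to your mutant, so check before cloning.

1. Confirm which driver insertion you have and whether it is homozygous lethal. Treat an insertion in repo as another mutation in the cross.
2. Most importantly, make homozygous mutants with one driver copy and no cDNA (D). Raise them alongside wild type (W) and each single-copy rescue group (R). Match the driver chromosome and imaging reporter, and discard Tubby larvae, whose short bodies reduce elongation.
3. For each construct, calculate the difference in means, D − R, with its confidence interval, and the fraction rescued, (D − R)/(D − W).
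4. Include unmodified mutants (M) to estimate the driver effect, D − M. Your present comparison is R − M = (D − M) − (D − R), which is zero whenever enhancement and rescue cancel.
5. If possible, add UAS-only mutants to check leak and driver-carrying wild types to see whether the driver acts alone.
6. Repeat with an independent driver, checking where else it is expressed. For instance, gcm-GAL4 is also active in hemocytes and cannot establish glial action.

If the human construct clearly shortens cords relative to D, it has activity, and your chimeras would be mapping a difference in degree. That partial rescue might only correct the driver's enhancement, which makes the second driver important. If D − R is tightly bounded around zero, proceed with the swaps and score every chimera against D.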